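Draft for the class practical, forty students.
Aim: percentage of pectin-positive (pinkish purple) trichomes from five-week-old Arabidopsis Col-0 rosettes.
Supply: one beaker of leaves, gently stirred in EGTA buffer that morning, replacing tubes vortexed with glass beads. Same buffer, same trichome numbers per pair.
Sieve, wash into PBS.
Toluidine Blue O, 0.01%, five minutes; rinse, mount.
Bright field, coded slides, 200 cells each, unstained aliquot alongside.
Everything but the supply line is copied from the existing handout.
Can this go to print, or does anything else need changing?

Students will be counting trichomes that turn pinkish purple after five minutes in dilute aqueous Toluidine Blue O. For that count to mean pectin-positive cells, the wall must contain acidic pectin, and the dye must be able to reach it.

Mature Col-0 trichomes have pectin-rich walls, so the first condition is safe. What about access? A trichome is covered by a waxy cuticle, and intact cuticle excludes aqueous toluidine blue well. Dye can enter at the broken base or through surface damage, but may barely reach the stalk and branches in five minutes.

That makes the supply line part of the staining method. Vortexing with glass beads detaches trichomes, and probably also scuffs and cracks their surfaces. Gentle stirring should leave more cuticle intact. The old staining conditions may therefore have depended on damage that the new preparation avoids. Students could find mostly pale cells with coloured bases and report a low pectin percentage that really measures permeability.

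Could anything else explain a difference? EGTA removes calcium and can loosen pectin, but the buffer is unchanged and is washed away. Trichome numbers are also unchanged, so reaching 200 cells is no harder. Coded slides limit scoring bias, and the unstained aliquot shows background colour, but neither distinguishes a wall lacking pectin from one the dye never entered.

I cannot tell from the draft how complete the exclusion would be. Still, all forty students will draw from one beaker, so a failure would affect the whole class, and finding out beforehand takes only a small preparation.

Hold the printing for one comparison. Stir a batch, vortex half of the released trichomes with glass beads as in the old method, and stain both halves exactly as written. If they colour alike along the stalk and branches, print the draft. If the stirred half stains poorly, as I expect, put the bead vortexing back into the supply preparation and print with that line corrected.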